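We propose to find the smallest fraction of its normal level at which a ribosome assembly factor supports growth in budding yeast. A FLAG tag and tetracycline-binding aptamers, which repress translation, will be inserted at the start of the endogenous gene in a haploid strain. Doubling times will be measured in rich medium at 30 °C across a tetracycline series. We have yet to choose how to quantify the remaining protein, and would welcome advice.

Review: The aim is stated relative to the natural gene, but the titration starts from a remodelled one. A regulatory insert need not be neutral while idle. If it resets expression, every point on the resulting curve is scaled by the same hidden factor.

In this strain, the drug-free culture would be labelled 100%. If it really held half the natural amount, an apparent threshold of 20% would be 10%. If it held triple, the threshold would be 60%.

There is reason to check. In malaria parasites, an uninduced HA-glmS cassette can raise expression so far that a 70% knockdown leaves close to the wild-type amount. That effect is unexplained, and predicts neither the size nor the direction of any shift in yeast.

I recommend an assay that works without FLAG, either targeted mass spectrometry or an antibody to the factor itself. Apply it to the unmodified parent and independent edited clones, with and without tetracycline, at matched density and in three biological replicates. RT-qPCR would be a poor substitute, because this switch acts on translation. Record doubling times for all of these cultures, confirm that the drug leaves the parent unchanged, and state the threshold as a fraction of the untreated parent's protein.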